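Saturation-transfer NMR is meant to reveal where a sugar chain touches a protein. I read today that it can omit a crucial contact, whose line becomes too broad to detect, probably as the sugar binds and lets go. The remaining parts still give convincing signals.

My other reading was on fungal mating, where fusion is scored by colonies on selective plates. A mutant can fuse perfectly well and still score low, probably because its fusion products fail to grow. In both methods, an event only counts if it clears an additional barrier.

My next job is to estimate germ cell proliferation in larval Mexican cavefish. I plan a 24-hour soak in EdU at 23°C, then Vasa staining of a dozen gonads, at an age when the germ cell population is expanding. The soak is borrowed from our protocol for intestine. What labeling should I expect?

My barrier is the passage of EdU from tank water into DNA. A germ cell that divides without incorporating it would be my invisible contact, or my fusion without a colony. Bright intestine would reassure me as falsely as the sugar's remaining signals, and I would underestimate proliferation.

I expect labeled soma, but can't predict the germ cells. In zebrafish of 8–13 days they can register zero while multiplying, possibly through poor incorporation. Even there the evidence is mixed, so cavefish need testing.

I'll run siblings with Vasa and phospho-histone H3, which bypasses uptake, using tyramide and scoring whole-nucleus staining. That gives abundant positives in zebrafish, though I can't assume the same percentage. I'll also count germ cells two days apart. If they increase with no EdU signal, I'll record an assay failure and keep EdU for the soma.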